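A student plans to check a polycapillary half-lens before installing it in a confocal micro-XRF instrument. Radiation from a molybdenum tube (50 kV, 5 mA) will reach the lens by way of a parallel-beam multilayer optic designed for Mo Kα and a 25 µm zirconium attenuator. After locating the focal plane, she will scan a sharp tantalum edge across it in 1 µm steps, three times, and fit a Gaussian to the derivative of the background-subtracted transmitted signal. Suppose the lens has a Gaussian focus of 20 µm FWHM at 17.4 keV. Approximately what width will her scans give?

A photon leaving the tube first meets the multilayer, which selects Mo Kα and sends it onward in a nearly parallel beam. At 17.4 keV it lies just below the zirconium K edge, so it has roughly a three-in-four chance of crossing the attenuator with its energy and direction unchanged. It then undergoes grazing reflections along a capillary and emerges towards the focus, still at the energy for which the width is specified.

One concern is that photons of other energies accompany it, since polycapillary focal size depends on energy. A 50 kV tube produces bremsstrahlung near 35 keV that can pass the multilayer in second order, and the zirconium does little to remove it selectively. To shift the fitted width appreciably, however, it would need to supply a sizeable share of the signal. A narrow slice of continuum, weakly reflected and poorly guided by the lens, should contribute roughly a percent or less beside the Kα line.

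At the focus, the photon either clears the tantalum or enters it. Partial transmission at the edge could broaden the profile, but the attenuation length is only roughly 7 µm along the beam, so a sharp, aligned edge should add little lateral blur. Even 3 µm of blur, added in quadrature, gives only 20.2 µm, and a 10% increase would require about 9 µm.

The scan records the integral of the beam profile, and its derivative recovers the one-dimensional projection, which for a Gaussian has the same width as the spot. With adequate sampling from the 1 µm steps, the scans should give approximately 20 µm FWHM, corresponding to a fitted standard deviation of 8.5 µm.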